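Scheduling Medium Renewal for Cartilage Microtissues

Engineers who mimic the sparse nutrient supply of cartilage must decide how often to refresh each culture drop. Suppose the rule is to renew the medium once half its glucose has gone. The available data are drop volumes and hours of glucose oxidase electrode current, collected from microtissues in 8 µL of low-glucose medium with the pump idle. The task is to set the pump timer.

Such traces come from hydrogen peroxide released by the sensor's enzyme. Left unflushed, it can sustain the current, so ordinary calibration would schedule feeding too late.

The effect varies between devices and is tested with enzyme-free electrodes and unseeded drops. Where it is large, give peroxide its own decay term. Fit baseline-subtracted current, multiplied by present over initial volume, to a·exp(−kP·t) + c·exp(−kt), taking kP from the decay of peroxide alone without flow. Set the timer to ln(2)/k. Since support for this model is slim, assay a drop at that interval before adopting it.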